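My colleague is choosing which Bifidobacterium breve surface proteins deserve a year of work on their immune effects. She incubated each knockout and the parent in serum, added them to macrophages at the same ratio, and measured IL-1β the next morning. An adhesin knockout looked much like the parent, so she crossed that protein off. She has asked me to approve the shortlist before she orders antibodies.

Discarding candidates that match the parent at equal input assumes equal ingestion. Macrophages may swallow more of an opsonized knockout, hiding weaker stimulation per bacterium. Before ordering, she should repeat both strains with and without opsonization, measuring IL-1β and plating macrophage lysates after killing external bacteria. Higher counts alone would not establish masking, since release can be independent of uptake and opsonization can dampen it. She should therefore vary the inocula and compare wells holding equally many internal bacteria. If the knockout then induces less, the adhesin returns to her shortlist.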